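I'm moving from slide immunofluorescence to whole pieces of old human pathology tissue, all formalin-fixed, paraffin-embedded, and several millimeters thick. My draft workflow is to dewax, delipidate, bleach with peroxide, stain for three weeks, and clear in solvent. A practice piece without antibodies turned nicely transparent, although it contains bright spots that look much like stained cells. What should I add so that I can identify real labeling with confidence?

Those spots are probably lipofuscin and blood, which often survive peroxide. Add a copper step between bleaching and staining. Your slide protocols may place it at the end, but in cleared blocks that sacrifices antibody signal along with the spots, so contrast may not improve.

Wash out the peroxide with two hour-long changes of PBS. Rock the tissue in the dark for three hours at room temperature in 10 mM copper sulfate made up in 50 mM ammonium acetate, pH 5. Give it two further hour-long washes and a night in PBS, then carry on. That single treatment should outlast your three weeks of staining and the clearing.

Not every lab sees the same benefit, and the case for this timing is only qualitative. Try matched pieces with and without pretreatment, plus no-primary controls. Hold the microscope settings constant and confirm, at both surface and core, that background drops while background-subtracted labeling stays steady. If you ever need to quench tissue that is already stained, try a spare piece first and expect weaker labeling.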